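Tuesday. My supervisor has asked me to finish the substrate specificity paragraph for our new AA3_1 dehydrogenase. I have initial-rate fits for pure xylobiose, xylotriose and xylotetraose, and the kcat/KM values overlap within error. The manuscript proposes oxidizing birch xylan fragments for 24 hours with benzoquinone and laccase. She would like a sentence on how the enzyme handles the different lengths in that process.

My first impulse is to write "without preference," but those fits describe a few minutes with one sugar. In a long, shared reaction, larger oligomers can be consumed sooner than such constants predict. That rests on a single enzyme, so I cannot assume it for ours either.

The sentence needs a mixture experiment. I'll combine the sugars at 5 mM each with our process acceptor system and run each alone alongside, all in triplicate. The mixture gets triple the dehydrogenase and laccase to keep enzyme per reducing end equal. Above all, I must catch partial conversion, so I'll pilot 1, 3, 7 and 24 hours.

I'll measure each sugar and acid by individually calibrated hydrophilic interaction chromatography, checking that each pair's total holds steady in case we carry a xylanase. With f as the fraction oxidized, I'll compare ln(1 − f_long)/ln(1 − f_short) with the efficiency ratio, including both uncertainties.

For now the draft will read, "Individual efficiencies were similar, although longer chains may be consumed first in mixtures."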